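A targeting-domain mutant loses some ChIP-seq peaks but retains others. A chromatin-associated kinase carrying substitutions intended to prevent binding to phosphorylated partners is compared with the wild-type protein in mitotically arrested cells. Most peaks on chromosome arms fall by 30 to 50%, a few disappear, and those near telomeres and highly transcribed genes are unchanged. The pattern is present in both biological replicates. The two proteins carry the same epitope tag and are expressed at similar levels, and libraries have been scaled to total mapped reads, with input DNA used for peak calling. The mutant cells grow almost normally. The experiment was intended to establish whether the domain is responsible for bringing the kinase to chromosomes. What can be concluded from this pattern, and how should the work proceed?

The domain probably contributes to occupancy at arm sites, but these data do not establish whether it brings the kinase to chromosomes overall. The mutant may still bind its partners, and scaling to total reads hides global losses, so the true reduction could be larger. The unchanged peaks are also weak evidence for a second recruitment route, because highly transcribed genes and telomeric regions are common sources of artefactual ChIP signal that input does not correct.

I would proceed in this order:

1. Test whether the retained peaks are real. Run ChIP-qPCR on wild-type, mutant and untagged cells at a few lost, reduced and retained sites, plus a negative region, and report percent input. Similar signal in untagged cells identifies background. Tagged nuclear GFP additionally controls for nonspecific crosslinking.

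2. Check that the mutant really cannot bind. Use a phosphopeptide pulldown or co-IP with a known partner, but also compare stronger substitutions or a domain deletion by ChIP, because a mutant that fails in vitro can still dock in cells. In the yeast Cdc5 polo-box, changing only the phosphate-contacting residues (H641A/K643M) leaves half or more of the signal at cohesin sites, whereas alleles that alter the peptide-binding cleft (W517F/V518A/L530A or W517F/H641A/K643M) remove nearly all of it. Other kinases may differ. Stronger alleles may be unstable or lethal, so check protein levels and keep a repressible wild-type copy.

3. Measure the loss with a spike-in. Add a fixed proportion of foreign cells or chromatin that can be immunoprecipitated, sequence inputs and IPs, and aim for three replicates with the untagged control. Match mitotic indices, since poorer arrest alone could lower the peaks.

4. Deplete any endogenous kinase, preferably acutely. It could compete for sites, create docking sites for the mutant and account for the healthy growth. If the mutant is already the only copy, full occupancy at the affected sites is probably unnecessary for growth under these conditions, though docking itself could still be essential.

5. Measure bulk association independently, by chromosome spreads, live imaging or chromatin fractionation. This is also the fallback if ChIP remains ambiguous.

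If the retained peaks are background and calibrated arm signal falls close to the control with either allele, the domain is the main targeting route. If specific signal survives even in the stronger, verified binding-dead mutant, another route contributes. Testing the isolated domain alongside its mutant version would then show whether it is sufficient for recruitment.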